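Something that has been switched off may remain active enough to matter. In deuterium magnetic resonance imaging, room lighting can contaminate the faint signal with radio noise even when the lamps are dark, probably because their power supplies remain live. Scans with the wall switch up and down then look alike, and the lighting seems innocent. The informative comparison is with the circuit disconnected at the breaker.

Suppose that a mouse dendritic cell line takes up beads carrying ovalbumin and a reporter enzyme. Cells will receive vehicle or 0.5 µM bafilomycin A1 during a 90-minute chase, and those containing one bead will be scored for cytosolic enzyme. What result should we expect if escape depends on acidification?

Predicting a fall assumes that the "off" condition is empty of the activity under test. When both conditions hold enough of it to produce the effect, they can agree despite complete dependence. Bafilomycin corresponds to the wall switch, and lingering acidity to the live power supply. Escape might fall, but it might equally continue and be misread as indifferent to pH.

This dose can in fact leave a small pH drop in dendritic cells, probably enough to support escape that ammonium chloride abolishes. Findings differ among laboratories, so test the line in use. An unchanged result by itself suggests only that strong acidification is unnecessary.

To go further, track matched pHrodo beads throughout the chase and look for any rise above the starting signal. In parallel, measure escape in the continuous presence of the least ammonium chloride that prevents that rise. Unlike a breaker, the base has other effects, including swelling and altered trafficking. If it alone blocks escape, report that mild acidity may matter, without claiming proof.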